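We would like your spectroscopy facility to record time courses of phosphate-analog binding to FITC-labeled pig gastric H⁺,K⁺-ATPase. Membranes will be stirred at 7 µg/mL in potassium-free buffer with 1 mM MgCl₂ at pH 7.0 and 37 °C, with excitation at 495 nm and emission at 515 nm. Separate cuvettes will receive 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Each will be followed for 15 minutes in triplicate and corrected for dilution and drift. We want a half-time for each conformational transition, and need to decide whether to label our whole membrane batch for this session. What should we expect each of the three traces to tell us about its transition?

What should these additions produce? I expect beryllium fluoride to give an E2P-like ground state, aluminium fluoride a dephosphorylation transition-state analog, and magnesium fluoride an E2·Pi-like product state.

Could labeling prevent binding? FITC blocks the nucleotide site but generally spares phosphate-site chemistry, so I doubt it. Potassium-induced quenching is excluded by the buffer, and dilution and drift are already corrected.

Could the reagents distort the signal? Beryllium and aluminium salts are acidic, fluorescein is pH-sensitive near 7, and magnesium fluoride may precipitate. Drift correction would miss these effects, so they remain risks.

Must each transition change the fluorescence at all? No, and this is my main concern. FITC senses its surroundings in the nucleotide domain, which the three analogs need not reposition equally. Nothing stated shows that each final state differs in brightness from your starting enzyme. A flat trace could mean no binding, very slow binding, or complete but optically silent binding, and triplicates would not separate these.

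Would a clear curve time the conformational step? Not necessarily, since formation or binding of the metal fluoride could limit the rate. I would report an apparent half-time at that composition, and only if a plateau is reached.

Can I detect binding without relying on brightness? Yes, because the labeled enzyme should retain potassium-stimulated p-nitrophenyl phosphatase activity, which these analogs inhibit.

So would I label the whole batch? Not yet. I would label one aliquot and run each condition with two checks. First, withdraw timed samples for brief, diluted phosphatase assays against an untreated sample. Second, make the same additions to denatured labeled membranes to expose optical artifacts. Label more only for analogs whose signal tracks inhibition, and time the others by inhibition.

I am fairly confident of at least one usable trace, most plausibly with beryllium fluoride, but I would not promise three fluorescence half-times.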